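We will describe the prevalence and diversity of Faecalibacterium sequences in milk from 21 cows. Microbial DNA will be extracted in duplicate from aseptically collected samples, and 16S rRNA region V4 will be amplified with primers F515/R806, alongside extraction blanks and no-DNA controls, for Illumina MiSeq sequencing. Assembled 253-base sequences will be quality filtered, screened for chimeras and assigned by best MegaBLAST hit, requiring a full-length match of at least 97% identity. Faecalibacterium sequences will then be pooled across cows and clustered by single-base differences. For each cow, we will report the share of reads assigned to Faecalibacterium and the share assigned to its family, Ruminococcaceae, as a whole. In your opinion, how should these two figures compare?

The comparison depends mainly on whether 253 bases can separate Faecalibacterium from the rest of its family. If they could not, reads from related Ruminococcaceae would be pulled into the genus and the two figures would converge artificially.

Your 97% threshold allows seven mismatches. Faecalibacterium is fairly distinctive in V4: even close relatives such as Subdoligranulum and Gemmiger generally differ by more than that, and the common rumen and hindgut members of the family are further away still. You are also taking the best hit, so a relative represented in the database will match its own reference first. To distort the comparison, an abundant relative would have to lie within seven bases of Faecalibacterium and have no closer reference of its own. That could apply to an occasional sequence, but is unlikely to account for much of the total. Sequencing errors of a base or two will add minor variants to your diversity clusters, but will rarely move a read between genera.

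Milk's low bacterial load also makes contamination worth considering. However, neither taxon is among the most typical reagent contaminants, and your extraction blanks and duplicates should expose any contribution large enough to matter.

I would expect the Faecalibacterium share to be smaller than the Ruminococcaceae share, usually by a wide margin. It cannot be larger, provided that you use the same denominator and include the genus in the family total, and cattle carry many other Ruminococcaceae that can reach the teat and milk. As a rough expectation, the family might make up a few percent to a tenth or so of reads, with Faecalibacterium a minority of that, varying between cows and perhaps undetected in some. Include reads identified only to family in the total, and note that some databases call it Oscillospiraceae. The gap can then be read as a real contribution from other family members.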